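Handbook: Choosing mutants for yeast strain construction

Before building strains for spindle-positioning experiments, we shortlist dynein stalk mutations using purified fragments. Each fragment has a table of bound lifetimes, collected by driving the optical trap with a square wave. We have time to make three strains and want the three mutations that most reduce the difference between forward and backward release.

Each tabulated lifetime begins when the trap leaps sideways, loading the bond at up to 25,000 pN/s before the force settles. That spike may itself hasten release in one direction. Although this concern rests on one dynein fragment, your ranking could reflect sensitivity to jumps. Trimming early releases cannot restore an altered bond.

1. Remeasure wild type and candidates with slow stage sweeps under a fixed trap. For weak binders, 0.025 pN/nm and 225 nm/s keep loading gentle.
2. Include the complete nucleotide-free motor domain, which confirms that you can detect asymmetry.
3. Reject rebinding before the bead recenters, since those bonds start loaded.
4. Obtain r(F) from force slopes over the last 200 ms of attachment, since nominal loading rates run high.
5. Calculate k(F) = r(F)p(F)/S(F) per direction, with p the rupture-force density and S the surviving fraction. These release rates can be overlaid on the jump rates to expose protocol dependence.
6. Rank by ramp asymmetry with bootstrapped intervals. If the wild-type fragment has none to lose, screen complete motor domains before making strains.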